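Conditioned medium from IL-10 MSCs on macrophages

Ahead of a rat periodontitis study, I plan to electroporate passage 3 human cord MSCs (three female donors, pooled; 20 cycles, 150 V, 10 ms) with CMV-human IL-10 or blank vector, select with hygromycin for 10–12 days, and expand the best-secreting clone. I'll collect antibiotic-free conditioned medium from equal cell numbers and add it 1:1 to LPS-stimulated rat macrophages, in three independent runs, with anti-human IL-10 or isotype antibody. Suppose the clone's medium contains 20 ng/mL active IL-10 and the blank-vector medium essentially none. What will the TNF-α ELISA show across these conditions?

Following the IL-10 from flask to macrophage, I start with 20 ng/mL, which becomes 10 ng/mL after mixing. That is a strongly suppressive dose, with room for modest handling losses. I might worry about the species difference, but human IL-10 activates the rat receptor, so it should signal through STAT3 and reduce TNF-α production when present alongside LPS.

Could the clone differ in other ways? Electroporation, selection and expansion from one cell could yield chromosomal abnormalities or an unusual secretome, and the clone represents only one of the three donors. To overturn the result, though, those changes would have to cancel or mimic a near-maximal IL-10 dose. That is unlikely, and the antibody comparison tests it within the very same medium. Any suppression from other secreted factors, such as prostaglandin E2, would survive neutralisation.

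I therefore expect a rat TNF-α ELISA to read high with blank-vector medium, though possibly somewhat below LPS alone, and markedly lower with the clone's medium plus isotype antibody. Enough neutralising anti-human IL-10 should restore TNF-α to roughly the blank-vector level, while making little difference to the blank-vector medium itself. That pattern would attribute the extra suppression to secreted IL-10.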